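Dear student,

Anyone pipetting a chitin fragment onto Medicago roots would suppose that the roots receive what was pipetted. In fact, their enzymes shorten about half of it within ten minutes, and the weakened response looks like low sensitivity. Knowing a mixture's initial contents is not enough while something in it remains active.

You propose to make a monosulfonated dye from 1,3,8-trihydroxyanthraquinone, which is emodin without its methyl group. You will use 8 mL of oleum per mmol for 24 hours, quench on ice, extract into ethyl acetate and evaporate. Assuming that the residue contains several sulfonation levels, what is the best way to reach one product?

Your residue may not be at rest either. Its polysulfonated molecules could be trimmed as the chitin is, though by lingering acid and water. Separating immediately might then cost you much of your potential dye. The botanist blocks the trimming, but you could exploit it.

With emodin itself, about three hours in acetonitrile/hexane at room temperature takes all the di- and trisulfonated material to one monosulfonic acid, presumably by hydrolysis. That is only one substrate, so test yours. Stir the unneutralised crude likewise, and take spectra of all phases initially and at one and three hours, with an internal standard. If one monosulfonic acid grows, let it plateau before purifying, and watch for the parent arene. If nothing moves, separate the mixture.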